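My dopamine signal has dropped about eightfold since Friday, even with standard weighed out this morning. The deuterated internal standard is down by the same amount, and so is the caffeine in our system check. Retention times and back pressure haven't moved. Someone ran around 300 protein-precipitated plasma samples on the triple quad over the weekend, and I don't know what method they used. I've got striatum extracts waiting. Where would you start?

I'd start by cleaning the source, since an equal loss across all three compounds after 300 plasma injections strongly suggests fouling.

First, spend five minutes checking that the probe position, gases and tune file match Friday's, and that nothing leaks after the column. Then let the source cool and clean the cone or curtain plate and spray needle with water, methanol and isopropanol. Meanwhile, flush the LC to waste and replace the mobile phases.

Next, infuse tuning solution and compare with the last report. If that is normal but injected caffeine stays low, suspect phospholipid suppression and wash or swap the column. If both are low, replace the needle, then have the ion optics cleaned.

Keep the extracts at −80 °C until caffeine recovers, as dopamine oxidises readily.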